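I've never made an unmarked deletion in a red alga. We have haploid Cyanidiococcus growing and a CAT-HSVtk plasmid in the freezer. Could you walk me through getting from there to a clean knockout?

I'd replace the gene with CAT-HSVtk by homologous recombination, select with chloramphenicol, then let a direct repeat loop the cassette out. Allow about three months.

Assemble, in order, about 1 kb of upstream flank, a copy of the first 500 bp of downstream flank, the cassette with its promoters and terminators, and 1 kb of downstream flank. Recombination between the duplicated stretches leaves a scarless deletion. Spare neighbouring promoters, since the genome is compact, then amplify and purify the linear construct.

Grow cells in your usual MA at about 40 °C, ideally with 2% CO2, and check that they're still wall-less haploids. Starting from the C. merolae PEG method, mix concentrated log-phase cells with about 5 µg DNA and fresh PEG 4000 at 20 to 30% final, then promptly dilute into warm medium. Recover for two days and select in liquid chloramphenicol, trying 100 to 200 µg/mL alongside a no-DNA control. Expect greening in two to three weeks.

Clone by limiting dilution in 96-well plates. Starch beds on gellan also work, but are fussier. Confirm both junctions and loss of the gene by PCR, and keep two independent clones. If the wild-type gene always persists, suspect diploidy or an essential gene.

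Grow those clones without chloramphenicol for a week, then counterselect from a dilute inoculum in MA with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU, floxuridine), which HSVtk converts into a thymidylate synthase inhibitor. Ganciclovir, the usual HSVtk drug, works in Galdieria but barely slows Cyanidiococcus. The dose may vary by strain, so run twofold steps around it and choose one that kills most marked cells by day 7 but spares the parent. Keep incubating the dead-looking culture, since recombinants grow out at about three weeks. If no dose works, try another HSVtk substrate, such as brivudine (BVDU), or screen pools of clones for spontaneous excision by PCR.

Finally, clone the survivors and screen about 24. You want the deletion-sized band with primers outside the arms, no cassette or target gene product, and restored chloramphenicol sensitivity. Sequence the junction, and keep the marked intermediate in case you need to repeat the excision.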